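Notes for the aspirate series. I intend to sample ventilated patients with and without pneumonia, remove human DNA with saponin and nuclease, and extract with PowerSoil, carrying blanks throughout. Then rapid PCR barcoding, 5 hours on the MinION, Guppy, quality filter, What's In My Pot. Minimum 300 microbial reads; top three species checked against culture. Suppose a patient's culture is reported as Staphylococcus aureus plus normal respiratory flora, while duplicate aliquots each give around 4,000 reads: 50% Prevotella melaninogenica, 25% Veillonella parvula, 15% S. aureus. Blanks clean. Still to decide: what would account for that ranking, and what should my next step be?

Your percentages amount to about 2,000 Prevotella, 1,000 Veillonella and 600 S. aureus reads per aliquot, well above your threshold. Reagent contamination would have to supply three quarters of both libraries while sparing the blanks, which is unlikely.

Could processing have pushed S. aureus down? Dividing by genome sizes of roughly 3.2, 2.1 and 2.8 Mb, and assuming similar read lengths, gives about 48:36:16, so the order holds. Staphylococci are harder to lyse, but they would need about threefold under-recovery to actually lead. With bead beating, a smaller bias is likelier, and it would not explain away the abundant anaerobes.

The larger difference lies in what culture can see. Prevotella and Veillonella are obligate anaerobes, so routine aerobic plates recover essentially none, even from millions per millilitre. Other oral organisms that do grow are grouped as normal flora, while S. aureus grows overnight and is named because it matters clinically. The report therefore never ranked these three.

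Most likely the aspirate really contains abundant oral anaerobes, from secretions leaking past the cuff, alongside a smaller S. aureus population. I would score this as agreement for S. aureus, with the anaerobes not assessable by routine culture. Next, ask the laboratory for the S. aureus quantity, Gram stain and whether anaerobic plates were set up, then compare with your patients without pneumonia. If you need confirmation, use species-specific qPCR on retained material or anaerobic culture of a fresh sample. Rank alone neither implicates the anaerobes nor clears S. aureus, since 15% of a rough 10⁷ cells per millilitre still exceeds a million.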